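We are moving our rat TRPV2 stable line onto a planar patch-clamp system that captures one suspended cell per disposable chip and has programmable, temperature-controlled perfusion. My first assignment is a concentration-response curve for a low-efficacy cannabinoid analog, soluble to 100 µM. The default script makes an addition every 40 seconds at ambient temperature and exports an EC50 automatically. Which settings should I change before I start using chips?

Change both the temperature program and the timing. On a chip, just as under a pipette, a weak agonist can produce tiny, slow currents, and the software will fit them even if none has equilibrated. Adding a sensitizing heat pulse and returning to ambient is unlikely to be enough, since the bigger currents may go on rising for minutes. Program one priming ramp followed by continuous recording at 42 °C.

1. Establish that the system can deliver about 60 °C at the cell. Many cannot, in which case you need another heater or a manual rig. Warmth without priming gives little gain.
2. Load calcium-free solutions containing 5 mM EGTA externally and 10 mM internally. Wash out any calcium-rich seal enhancer, and keep the cell reservoir away from the heat.
3. Obtain whole-cell access at 25 °C and set −70 mV.
4. Before any compound arrives, run a single ramp to about 60 °C at 5 °C/s. Accept cells showing steep inward activation near 55 °C and an intact seal afterward.
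5. Set the chip and every incoming solution to 42 °C, so that additions do not cool the cell.
6. From 0 mV, sweep between −100 and +100 mV at 0.4 V/s once a second until the baseline holds still.
7. Deliver 10, 30, 60 and 100 µM, replacing the timer with a requirement that the current has stopped changing. Fill in the steep region on later chips.
8. Export the plateaus, remove the warm baseline, and fit each voltage extreme independently to I = Imax/[1 + (EC50/c)^h], with concentration c and Hill coefficient h.

The approach rests on little evidence, so validate it on your instrument. Run vehicle chips and parental cells through the identical program, because a deteriorating seal can resemble slow activation. Quote an apparent EC50, stating the priming and the 42 °C recording temperature, and withhold it if the highest doses show no leveling.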